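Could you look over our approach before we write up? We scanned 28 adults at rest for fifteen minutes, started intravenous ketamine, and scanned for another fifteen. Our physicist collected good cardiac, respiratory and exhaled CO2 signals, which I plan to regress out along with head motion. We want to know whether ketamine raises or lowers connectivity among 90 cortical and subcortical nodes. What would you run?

I would add denoising by spatial independent component analysis (ICA) and compare results with and without it, because it can reverse your answer. Under ketamine, a model like yours can yield mainly increased connectivity, while removing ICA noise components yields mainly decreases. However good your signals are, patterned artefacts can survive their removal, and any that the drug adds can pass for connectivity.

Start by summarising the drug's effects on physiology and movement. Then decompose each run and let a classifier such as FIX flag noise. Check its decisions before and during infusion. Several dozen noise components would be unsurprising, but go by their maps, time courses and spectra.

High-pass the images and all regressors identically at 0.01 Hz. In a single fit, remove the flagged time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. This is your primary analysis, in which the recordings address global noise that ICA misses.

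Next, fit three alternatives: motion plus physiology, motion plus white matter and cerebrospinal fluid, and motion plus ICA noise.

ICA costs many degrees of freedom, so build a control. Randomise each ICA and physiological regressor's Fourier phases until its absolute correlation with the original falls below 0.1, and append these surrogates to the tissue model. Should that mimic the ICA result, suspect indiscriminate signal loss. Should it still give increases, regressor count does not account for the reversal.

In every pipeline, test atanh(r_drug) − atanh(r_baseline) over participants with false discovery rate correction. Count the connections rising, falling and shared between pipelines, and compare with network dual regression.

Write up agreement as robust and everything else as pipeline-dependent, always as BOLD changes under a named clean-up. If the drug's noise is sizeable or uncertain, put the ICA result first with the others alongside. Evidence for that preference is limited, since ICA can take neural signal too.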